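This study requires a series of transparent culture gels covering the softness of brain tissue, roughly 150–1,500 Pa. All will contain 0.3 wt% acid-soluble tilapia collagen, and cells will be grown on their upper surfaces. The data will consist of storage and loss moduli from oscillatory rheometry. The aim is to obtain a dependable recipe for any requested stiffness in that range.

**Design.** The collagen will be gelled directly with EDC and NHS, with the NHS:EDC molar ratio fixed at 0.1. This is the most important choice. Conventional ratios of 0.5–1 lose the linear response that makes interpolation useful, while leaving NHS out limits the modulus to around 500 Pa at 100 mM EDC.

Calibration gels will contain final EDC concentrations of 22, 50 and 100 mM, with 2.2, 5 and 10 mM NHS. A wider series would add little. At 10 mM EDC the material is thin and unstable, and above 100 mM stiffness approaches a plateau without falling.

**Preparation.** Collagen will remain in dilute HCl at pH 3. No neutralizing buffer will be added, since it encourages cloudy fibrils. Crosslinkers will be dissolved in water with NaCl, keeping salt equal across gels. Both solutions will be chilled on ice, combined, shaken about 20 times, spun for one minute at 1,000 rpm and 4 °C, and returned to ice. We will promptly pour 2 mL per 35 mm dish, leave the dishes overnight at 25 °C, and give six 40-minute PBS washes.

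**Measurement.** Parallel-plate readings will be taken at 37 °C after 24 hours. Acceptable gels will be transparent and about 1.5 mm thick, with storage modulus above loss modulus throughout a frequency sweep. Thinning or erratic readings will prompt a check for insufficient crosslinker.

**Analysis.** We expect roughly 150, 800 and 1,500 Pa. Because the slope decreases at higher doses, each target G will be interpolated between its two neighboring calibration points, using C = C₁ + (G − G₁)(C₂ − C₁)/(G₂ − G₁), where C is EDC concentration.

**Scope.** These expectations rest on one laboratory's collagen, so any change of lot, salt or pH will require recalibration. They do not extend to encapsulation or preformed fibrillar gels. Culture surfaces will receive an adhesive coating such as vitronectin.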